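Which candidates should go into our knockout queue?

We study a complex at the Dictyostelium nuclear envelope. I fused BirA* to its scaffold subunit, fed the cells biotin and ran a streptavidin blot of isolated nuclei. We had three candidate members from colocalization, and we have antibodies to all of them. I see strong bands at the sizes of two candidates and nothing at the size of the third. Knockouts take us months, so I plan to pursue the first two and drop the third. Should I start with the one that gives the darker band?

Best answer: Keep all three for now, and put the ligase on the third before you set the queue.

Band intensity roughly follows the amount of protein near the ligase, multiplied by a proximity factor, multiplied by the protein's ability to accept biotin. If that last factor is tiny, even an immediate neighbor leaves a blank. It also means that the darker of your two bands need not belong to the closer or more important partner.

I would work in this order.

1. Find out whether any nearby ligase has ever labeled each protein well, including your scaffold. A known poor acceptor should be faint even when it carries the enzyme itself.

2. Run nuclei from cells expressing BirA* alone. Dictyostelium carboxylases carry biotin naturally and run near 77, 80 and 257 kDa, so be careful with candidates of those sizes.

3. Blot one wide lane, cut it into strips, and probe them separately with streptavidin and your antibodies. Realign them to check the two assignments and confirm that the third protein is present.

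4. Express a BirA* fusion of the third candidate. Do this also for any candidate hidden under the scaffold fusion band.

5. Assess the new construct by where it localizes and whether it labels other proteins above the control. Its own band may be very weak. If it labels nothing, check expression, enzyme activity and biotin supply.

6. Compare the two directions. Strong, specific labeling of the scaffold keeps the third candidate in your queue. If that fusion also barely labels itself and its untagged counterpart, poor biotin acceptance probably explains your blank. If it labels itself well, consider tag position or abundance. A blank in both directions settles nothing.

Then order the knockouts by biological interest. The evidence for poor acceptors is qualitative and narrow, so your candidate needs its own test, and even a positive result will not establish direct binding.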